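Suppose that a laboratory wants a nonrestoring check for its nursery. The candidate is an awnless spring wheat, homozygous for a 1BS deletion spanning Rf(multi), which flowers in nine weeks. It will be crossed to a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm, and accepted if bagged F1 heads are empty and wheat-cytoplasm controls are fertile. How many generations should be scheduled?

The plan accepts a negative from one hybrid combination. That is ordinarily risky, because a functional gene can be present without its trait appearing. Some wheats with intact 1BS give nearly sterile F1s, for unknown reasons, yet reach about 2 seeds per spikelet after a backcross. Their alleles can be judged only then.

Such recovery requires a restorer that was there all along. This candidate has physically lost the locus, and crossing to a 1RS.1BL maintainer cannot put it back, so sterility is expected to persist.

Schedule two generations, one for crossing and one for scoring. Bag the F1 heads before flowering, and accept the check on the stated criteria.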